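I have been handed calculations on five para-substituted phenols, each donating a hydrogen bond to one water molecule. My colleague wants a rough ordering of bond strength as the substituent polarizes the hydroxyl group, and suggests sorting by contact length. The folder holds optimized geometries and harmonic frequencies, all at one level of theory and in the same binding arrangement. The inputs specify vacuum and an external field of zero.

Can I trust the distances here? I would distrust them if these complexes sat in an applied electric field. A field along the donor bond can deepen the binding well while the contact length hardly moves. In that case I would optimize each monomer in the same field, subtract the complex's energy from their sum, and use the donor's red shift as support.

But the field is zero in every input. The polarization comes from the substituents, and nothing outside is pulling on the molecular dipoles or turning the partners. These are closely related donors with one acceptor and one binding arrangement, which is where a shorter contact usually does mean a stronger bond.

So I will do as my colleague suggests. I will confirm that there are no imaginary frequencies, measure from each phenolic hydrogen to the water oxygen, and list the complexes from shortest to longest. Nearly equal distances will count as ties. That gives the rough ordering requested, strongest first, and needs no new calculations.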